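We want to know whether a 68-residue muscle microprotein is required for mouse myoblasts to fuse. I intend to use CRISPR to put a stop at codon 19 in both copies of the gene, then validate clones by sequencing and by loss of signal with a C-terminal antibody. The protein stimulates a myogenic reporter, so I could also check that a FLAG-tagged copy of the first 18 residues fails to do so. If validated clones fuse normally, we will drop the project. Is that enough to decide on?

Before interpreting fusion, compare the activity of your exact codon 19 allele with that of a nearly identical allele that makes nothing. Sequencing confirms the edit and the antibody reports loss of its epitope, but neither measures function.

The distinction matters for plasmid-expressed Puumala virus NSs. A stop at codon 21 abolishes its tagged bands, yet the allele inhibits an interferon reporter as strongly as wild type, presumably by way of the short peptide it still encodes. Those same residues with a tag attached are inactive. I would not assume that an endogenous muscle gene follows suit, but your proposed checks would pass the clones even if it did.

1. Clone the edited sequence into your expression vector, keeping everything downstream of the stop and adding nothing to the 18-residue peptide.

2. Build a matched construct with a stop at codon 2, or remove the first start codon together with nearby in-frame starts. Blot for smaller products, since removing only the first start can leave a shortened protein.

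3. Measure both constructs, wild type and empty vector in the same myogenic reporter assay, and repeat the experiment independently. Stimulation above the no-product construct means that the codon 19 allele is not null.

4. If you include the FLAG fragment, pair it with an otherwise identical untagged one. A negative FLAG result cannot cancel activity from the intact allele.

5. Carry the comparison into edited myoblasts, as plasmid results might not hold at native expression. Make the no-product edit and score fusion beside codon 19 clones and unedited cells. This matters most if the stop allele is active in the reporter.

Describe the codon 19 clones as truncation mutants until they match the no-product allele in activity. Keep the project open for now, and drop it only if cells that make no product also fuse normally.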